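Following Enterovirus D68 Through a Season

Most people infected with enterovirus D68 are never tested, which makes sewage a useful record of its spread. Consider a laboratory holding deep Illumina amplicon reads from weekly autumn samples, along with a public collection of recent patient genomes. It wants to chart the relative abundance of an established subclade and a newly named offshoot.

Most analysts would first fit one mutation barcode per subclade. Yet circulating genomes differ from their subclade's root and may share a neighbor's mutations, so abundance can land in the wrong group. Neither depth checks nor bootstrapping exposes this bias. Instead, place the reads on a complete, current mutation-annotated tree, select supported haplotypes and fit their proportions, as WEPP does. Sum by subclade last, pooling groups whose haplotypes cannot be distinguished. Because validation is limited, check recovery using simulated mixtures of real patient genomes.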